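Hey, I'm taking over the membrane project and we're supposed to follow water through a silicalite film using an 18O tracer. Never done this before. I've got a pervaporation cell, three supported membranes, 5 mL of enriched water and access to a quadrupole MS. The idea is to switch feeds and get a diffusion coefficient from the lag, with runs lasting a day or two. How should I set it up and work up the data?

Check first that the lag is measurable. A film a few microns thick probably responds within seconds, so the support and plumbing may dominate.

1. Check the membranes for defects, and measure thickness L.
2. Dilute to 5% 18O, stretching 97% stock to nearly 100 mL.
3. Reach steady flux with ordinary water, then switch through a low-volume valve at constant temperature.
4. Follow m/z 20/18 through a heated inlet, avoiding argon, which interferes at 20.
5. Switch back, repeat, and run a bare support blank.
6. Normalise the rise from zero to one, integrate the area above it, and subtract the blank's lag. Then D = L²/(6 × lag).

Liquid water exchanges oxygen with silicalite's framework as well as its silanols, within hours even at room temperature. This can inflate the lag and release label into later runs, so keep tracer steps short and check for a slow tail. Cross-check separately with D2O and call D apparent. If the blank matches, use steady flux and sorption data instead.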